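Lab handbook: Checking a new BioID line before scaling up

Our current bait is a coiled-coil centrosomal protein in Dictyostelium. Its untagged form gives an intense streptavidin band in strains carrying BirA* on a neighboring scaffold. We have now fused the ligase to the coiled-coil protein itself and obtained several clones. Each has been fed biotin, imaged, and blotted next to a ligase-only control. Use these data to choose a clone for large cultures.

Streptavidin signal depends on a protein's capacity to accept biotin as well as its amount and proximity. Self-labeling therefore misleads when the bait is a poor substrate. This bait is labeled well by a neighbor's ligase, so the usual check applies.

1. Expect the fusion to be the strongest specific band, since it is a good acceptor attached to the enzyme.

2. Choose a correctly localized clone with clear self-labeling and additional bands above background, because these show activity.

3. If a clone labels nothing, check expression, ligase activity and biotin supply, since labeling requires all three.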